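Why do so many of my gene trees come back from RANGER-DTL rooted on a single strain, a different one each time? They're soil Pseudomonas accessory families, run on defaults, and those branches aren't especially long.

Most likely there is too much transfer for reconciliation to find the root. RANGER-DTL's OptRoot minimises reconciliation cost and ignores branch lengths by default. In heavily transferred families, moving the root often just changes the direction of a transfer at no extra cost, and the cheapest roots drift toward the tips.

Take twenty families and count the optimal rootings in the full OptRoot output. If there are several, check whether your script simply keeps the first. If the lone strain is always first in the alignment, also check that rooting ran at all, since Ranger-DTL itself expects rooted input.

For the next run, I'd root by minimal ancestor deviation (MAD), which uses branch lengths and suffers less from transfer and tree error, though very uneven rates can mislead it. Reconcile those trees and count transfers per leaf. Above roughly 0.05 (0.1 for very reliable trees), keep the MAD root, even if it costs slightly more. Below that, use OptRoot with loss 1, duplication 2 and transfer 5. Raising transfer from the default 3 tends to improve roots, but won't rescue transfer-rich families.

Where a single tip still wins, suspect noisy topology among near-identical strains, or a real import from outside your sample. Rerun on some bootstrap trees. A root that keeps moving is unresolved, while a stable one that MAD supports deserves a search for closer homologues outside your strains.

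Summarise across all retained roots, with about 100 reconciliations each, and keep events found in at least 80%. If support is poor throughout, use ALE or AleRax on bootstrap samples, which averages over both root and topology.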